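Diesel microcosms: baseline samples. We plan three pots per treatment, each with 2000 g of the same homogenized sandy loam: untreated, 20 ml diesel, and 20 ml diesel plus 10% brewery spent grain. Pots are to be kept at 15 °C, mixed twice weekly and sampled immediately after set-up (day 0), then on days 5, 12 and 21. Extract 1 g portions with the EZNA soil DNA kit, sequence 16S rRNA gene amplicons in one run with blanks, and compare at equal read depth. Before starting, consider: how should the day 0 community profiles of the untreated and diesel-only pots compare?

A bacterium in the diesel pot meets about 17 g of fuel spread through 2000 g of soil, or roughly 0.8% by weight. During mixing, some cells contact oil films and suffer membrane stress, while degraders begin inducing their enzymes. Neither response immediately changes the number of 16S genes, and freshly killed cells still contribute DNA. Changing the profile requires growth or DNA turnover, which at 15 °C takes many hours to days.

That makes the wait between sampling and extraction worth considering, since a cell in a sample tube still has fuel and air. A degrader starting at 0.1% would need more than three doublings to reach 1%. A day or two on the bench could allow that, but an hour of set-up followed by extraction or freezing would not.

Diesel also accompanies the cells into extraction, where it might reduce yield or inhibit PCR. Each gram contains only about 10 µL, however, and this meets a much larger volume of detergent buffer during bead beating, followed by inhibitor removal and column washes. Hydrocarbons have little tendency to follow DNA through those steps. Even a moderate loss of yield would leave relative abundances intact unless it favoured particular taxa or left so little template that contaminants became important. Neither is likely in a gram of loam at this dose, and the blanks would help reveal the latter.

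The untreated and diesel-only pots should therefore look essentially alike on day 0, with the same dominant taxa, similar diversity and differences comparable to those among replicate pots. With prompt freezing or extraction, they provide a sound baseline, and enrichment of hydrocarbon degraders should emerge in the later samples.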